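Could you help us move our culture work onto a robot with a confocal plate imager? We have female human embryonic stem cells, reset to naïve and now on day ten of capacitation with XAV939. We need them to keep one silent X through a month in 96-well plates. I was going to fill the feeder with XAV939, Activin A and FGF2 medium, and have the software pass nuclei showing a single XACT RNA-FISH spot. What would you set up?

Your feeder would be dispensing XAF, in which X inactivation can erode within weeks despite continued Wnt inhibition. Load E8 instead, because it preserves XIST better.

Next, change the classifier. A recently silenced X can keep transcribing XACT, so your rule would discard good cells. Add XIST RNA-FISH and H3K27me3 immunostaining, pass nuclei where the two overlap, and flag those missing both.

Support for this medium choice is narrow, so image wells at seeding, three weeks and harvest. Freeze cells now so that you can restart if flagged nuclei accumulate.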